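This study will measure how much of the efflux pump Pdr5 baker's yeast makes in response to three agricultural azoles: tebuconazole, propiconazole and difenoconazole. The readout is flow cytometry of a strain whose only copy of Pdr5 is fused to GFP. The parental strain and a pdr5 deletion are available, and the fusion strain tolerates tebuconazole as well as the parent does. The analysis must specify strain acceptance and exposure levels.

The fusion supplies the cells' own defence, yet it has been checked against only one azole. Tags can spare resistance to one analogue while reducing it severalfold for another. Whether this one does is unknown, so we will determine parent, fusion and deletion MICs together for every fungicide. We will report loss (parent/fusion) and retained protection (fusion/deletion), confirming twofold differences by repetition. Partial loss will be accepted if the fusion remains well above the deletion throughout. Exposures will be scaled to the fusion's MICs, with untreated fusion cells as the baseline.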